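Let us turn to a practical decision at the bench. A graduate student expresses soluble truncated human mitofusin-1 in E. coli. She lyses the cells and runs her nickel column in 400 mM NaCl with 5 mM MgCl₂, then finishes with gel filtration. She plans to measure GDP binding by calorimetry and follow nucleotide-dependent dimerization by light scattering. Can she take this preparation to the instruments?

Yes, she can. You may remember that these buffers cause trouble for mitofusin-2. That protein releases GDP slowly and remains paired after hydrolysis, so it comes through mostly dimeric and carrying bacterial nucleotide. Emptying it takes magnesium-free buffers, with 1 M NaCl early and 800 mM during dialysis.

But look at which protein she has. Mitofusin-1 releases GDP roughly ten times faster, and ordinary purification gives suitable material. She should keep her preparation, match the protein and ligand buffers, and make her measurements with the usual controls.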